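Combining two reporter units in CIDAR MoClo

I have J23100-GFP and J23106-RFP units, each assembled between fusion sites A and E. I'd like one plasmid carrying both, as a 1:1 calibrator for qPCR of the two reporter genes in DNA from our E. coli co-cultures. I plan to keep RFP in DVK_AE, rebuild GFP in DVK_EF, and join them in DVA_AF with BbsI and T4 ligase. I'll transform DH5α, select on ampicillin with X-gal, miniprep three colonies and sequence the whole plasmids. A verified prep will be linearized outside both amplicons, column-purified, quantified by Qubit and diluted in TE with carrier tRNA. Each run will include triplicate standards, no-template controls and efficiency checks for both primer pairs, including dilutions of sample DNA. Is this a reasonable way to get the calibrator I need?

Let's picture a calibrator that gives tidy standard curves and still reports the wrong GFP to RFP ratio. The most direct route would be a plasmid that doesn't carry one copy of each target, so we start with the assembly. RFP runs from A to E, rebuilt GFP runs from E to F, and BbsI releases both for ligation into DVA_AF. Rebuilding GFP naturally includes a promoter beginning at E and a terminator ending at F. Ampicillin excludes the kanamycin donors, and X-gal flags the empty destination.

Could one reporter disappear afterwards? The promoters are similar, the units may share a terminator, and strong expression can favor mutants. However, DH5α is recombination deficient, and we are sequencing the very prep we will use. A deletion common enough to shift the ratio noticeably should show up there. A silencing mutation outside the amplicons would hardly matter, because we need template rather than fluorescence, and a plasmid dimer would still carry the genes equally.

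Next we follow the DNA into the tubes. Cutting outside both amplicons relieves supercoiling while preserving the targets. A Qubit error or loss to plastic would affect both genes together, and the tRNA goes in after quantification, so it cannot inflate that reading.

The hardest thing to see would be a difference between standards and samples. Your sample dilutions address inhibition and unequal efficiency, but could miss a constant delay from supercoiled template. If the reporters sit on similar plasmids, that delay should largely cancel in the ratio, and nothing here suggests otherwise. Different copy numbers per cell would matter for converting gene ratios into strain ratios, but you are asking to measure the genes.

I would go ahead as planned. The risk of an unequal calibrator looks low, and I am fairly confident, because the two targets are physically linked and that linkage is checked by sequencing before use.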